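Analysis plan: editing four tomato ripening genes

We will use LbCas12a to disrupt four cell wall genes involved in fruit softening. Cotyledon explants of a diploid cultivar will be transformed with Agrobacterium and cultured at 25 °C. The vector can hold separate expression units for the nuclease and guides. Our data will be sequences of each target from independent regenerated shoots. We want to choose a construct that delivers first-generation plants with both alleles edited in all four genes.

Guide layout will be tested before production begins. A compact array is the obvious choice because Cas12a processes its own guides. In stable rice transformants, however, an array with only terminal ribozymes can edit poorly even from its own strong Pol II promoter. A dedicated Pol II cassette with ribozymes around every crRNA gives nearly complete biallelic editing at four targets there. That advantage applies to Agrobacterium-transformed japonica cultured at 32 °C. It is not established in tomato or at our cooler temperature, and results differ between laboratories.

1. We will build the starting design by placing each crRNA between a hammerhead and an HDV ribozyme. The four units will be joined by Golden Gate under a Pol II promoter active in tomato, separate from the nuclease cassette.
2. We will build a compact array with ribozymes only at its ends as the comparator. Spacers, promoters and nuclease will be identical, because changing guides can change the ranking.
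3. We will transform both constructs side by side and aim for 30–60 independent lines each. Shoots from the same event will count once.
4. We will sequence all four targets in every line and classify each site as unedited, monoallelic or biallelic. Unclear calls will be reported as unresolved.
5. For each design, the primary outcome will be the number of lines biallelic at all four sites divided by the number genotyped. Counting any edit as a success would include plants that still carry wild-type alleles.
6. We will report both fractions with confidence intervals, along with the results for each site.

If both designs perform poorly, we will test the guides individually and check the nuclease and culture temperature. Otherwise, production will use the per-guide ribozyme cassette if it is clearly better, and the smaller array if that matches or beats it.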